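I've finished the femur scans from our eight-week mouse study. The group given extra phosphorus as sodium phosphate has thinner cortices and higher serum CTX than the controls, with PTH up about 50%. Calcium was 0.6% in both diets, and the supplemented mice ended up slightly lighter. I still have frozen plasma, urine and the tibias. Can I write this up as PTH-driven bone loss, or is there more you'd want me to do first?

Not as PTH-driven yet. You can report thinner cortices with raised PTH and CTX, consistent with secondary hyperparathyroidism. Causation would need PTH suppression or clamping, and in growing mice this could be reduced bone gain.

First adjust cortical thickness for body weight and compare femur length, since smaller mice have smaller bones. Then measure plasma phosphate, calcium, urea, intact FGF23 and P1NP to assess kidney injury and bone formation. Check urinary calcium, phosphate and sodium against creatinine, because extra sodium can increase calcium loss. If the salt was monobasic, it also added acid, which can promote resorption. That effect varies, so check urine pH and ammonium. Use the tibias for TRAP staining and cortical porosity.

If the difference survives weight adjustment and renal function is normal, write it up, stating the exact salt and the altered calcium to phosphorus ratio. Any further cohort should include pair-fed, sodium-matched controls, with diet pH matched by blending monobasic and dibasic phosphate.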